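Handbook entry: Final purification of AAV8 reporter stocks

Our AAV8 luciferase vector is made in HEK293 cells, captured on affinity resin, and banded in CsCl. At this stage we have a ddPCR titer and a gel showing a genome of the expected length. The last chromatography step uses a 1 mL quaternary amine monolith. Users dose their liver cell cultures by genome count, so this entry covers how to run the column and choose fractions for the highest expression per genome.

Full capsids with the same density and genome can differ at their surface. Some expose the negatively charged VP1-unique region (VP1u), elute later, and appear less potent. CsCl leaves them in the stock, and magnesium determines whether the column separates them.

1. Prepare buffer A with 20 mM Tris-HCl at pH 9.0, **10 mM MgCl₂**, 1% sucrose, and 0.001% poloxamer 188. For B, also include 1 M NaCl. Magnesium matters most, because without it these particles largely overlap the main peak, where tail trimming misses them. The customary 2 mM is unverified for AAV8.
2. Dilute the feed in magnesium-free A to keep conductivity low. Equilibrate and wash with complete A.
3. Run a linear gradient to about 250 mM NaCl, then strip. Expect empty capsids, the main full peak, and a late peak.
4. If no late peak resolves, compare 2, 5, and 10 mM magnesium in small runs, because a single peak may conceal a mixture. Do this for any new column or serotype too.
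5. Pool the main full peak and exclude the late one. Cut by elution position, because the late peak can mix empty and full capsids, making A260/A280 alone unreliable.
6. Neutralize promptly, since days at alkaline pH shift normal capsids later as well.
7. Reinject each fraction to confirm that it returns at its original conductivity.
8. Probe intact particles with a VP1u-specific antibody, using capsids heated at 60°C for 15 minutes as the positive control. Exposure is the main distinction, and deamidation is only slightly higher.
9. Compare transduction at several matched genome doses. Evidence for reduced potency is weak and limited to AAV8 in one cell line, and either exposure or deamidation could explain it.

Assuming additive activity, removing a genome fraction f with relative potency r improves potency by 1/[1 − f(1 − r)]. If about a sixth of genomes elute late, expect at most roughly 1.2-fold.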